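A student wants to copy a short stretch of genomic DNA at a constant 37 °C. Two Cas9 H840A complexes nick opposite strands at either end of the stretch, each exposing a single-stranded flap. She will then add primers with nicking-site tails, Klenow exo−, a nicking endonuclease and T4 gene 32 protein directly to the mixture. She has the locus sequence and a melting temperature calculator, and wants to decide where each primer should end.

**Question 1. Which part of the second primer can pair with the strand made from the first?**

Only its 3′ overhang can, meaning the bases that reach past the flap into the region between the sites. Cas9 seems to remain in place and halt Klenow, so the new strand ends at the inner edge of the opposite protospacer.

**Question 2. Why is it misleading to enter all the target-matching bases into the calculator?**

About 16 of them have no partner on that strand. Including them can inflate the Tm by tens of degrees, even before gene 32 protein destabilizes the pairing. A primer may therefore start copying at its own flap yet never support exponential growth.

**Question 3. How should she choose the endpoint?**

She should cover protospacer positions 16 to 1, finishing farthest from the PAM, without fussing over that segment's Tm. She should then add complementary bases until those added bases alone exceed 50 °C by the nearest-neighbor calculation, usually after 15–25. The blockage is inferred and the cutoff empirical, so different enzymes or temperatures call for testing several overhang lengths.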